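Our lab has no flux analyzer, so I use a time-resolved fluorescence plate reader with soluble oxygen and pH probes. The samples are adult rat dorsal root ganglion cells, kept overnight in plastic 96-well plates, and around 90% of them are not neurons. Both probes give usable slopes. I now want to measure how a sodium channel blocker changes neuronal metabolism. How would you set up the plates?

Add wells with the neurons washed out before considering enrichment. Cell counts mislead here, since the much larger neurons can dominate even the pH signal. That expectation rests on little data, so verify it on your reader.

Leave the plastic uncoated and rinse those wells several times shortly after seeding. Next day, read everything with and without blocker, converting probe signals to blank-corrected rates. Stain to check that non-neuronal cells remain plentiful. For each probe, their share is (rinsed rate / unrinsed rate) × (unrinsed non-neuronal count / rinsed non-neuronal count). Enrichment is unnecessary if this cannot account for the drug response.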